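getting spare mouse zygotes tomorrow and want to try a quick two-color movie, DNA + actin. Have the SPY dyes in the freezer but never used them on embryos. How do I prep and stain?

Remove the zona, stain in culture medium with both dyes at 1:1,000 for about two hours, then image without washing. Choose a pair you can separate, ideally SPY650-DNA and SPY555-Actin.

- Today, warm the vials before opening and dissolve any dry ones in 50 µL of anhydrous DMSO for a 1,000× stock. Equilibrate KSOM and embryo-tested oil overnight at 37 °C in 5% CO2.
- Tomorrow, remove any cumulus with brief hyaluronidase (about 0.3 mg/mL in M2) and wash well.
- Dip the zygotes in acid Tyrode's just until the zona dissolves, then wash immediately through several KSOM drops. Pipette gently, as they become sticky and fragile. This can brighten labeling considerably, but the gain for each dye is uncertain, so stain a few intact ones too.
- Add 0.5 µL of each stock to 500 µL of KSOM and stain in a humidified incubator without oil, which can make labeling less consistent. Then move to 20 µL drops of the same mix under oil in a glass-bottom dish.
- Image at 37 °C with CO2, using low power and 3 µm steps every 5 to 10 minutes. Set exposure on the zona-free zygotes to avoid saturation. Without CO2, use M2 for a few hours at most.

First cleavage comes roughly 28 to 32 hours after hCG, so plan on an evening or overnight run. Pronuclei can look faint until the chromosomes condense, so resist turning up the laser. If everything is dim, give it another hour or try 1:500.

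Keep a few unstained siblings, some zona-free, in the incubator. If only the filmed ones stall, check the stage temperature, cut the light and halve both dyes.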